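Cell types share more markers than any validation can survey, so a label used in unfamiliar surroundings may merge populations under one name.

The placenta provides an example. Cdh5-CreERT2, a genetic tag for the cells lining mouse blood vessels, there tags some trophoblast as well, probably because that tissue uses the same gene. Since trophoblast borders maternal blood, a measurement of "fetal vessels" can become a blend of two circulations.

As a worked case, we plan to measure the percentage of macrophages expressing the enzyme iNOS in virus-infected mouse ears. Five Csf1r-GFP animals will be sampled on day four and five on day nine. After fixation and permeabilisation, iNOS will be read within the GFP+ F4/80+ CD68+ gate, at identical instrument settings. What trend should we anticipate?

The gate corresponds to the vessel tag, and whatever else it admits enters the denominator. In this skin it admits Ly6G+ cells, while iNOS is characteristic of Ly6G− monocytes. As the mixture shifts, the percentage is likely to fall even if the monocytes are unchanged. Dilution would be read as macrophages switching the enzyme off.

Using three markers gives no protection, because the Ly6G+ cells can bear them all and look mononuclear too, although a monocyte origin is unlikely. Nor is day nine safely past them: they accumulate after monocytes and can be the largest population by then.

Add Ly6C and Ly6G (clone 1A8) to the surface stain. Select CD11b+ singlets without lymphocyte markers, and score iNOS separately in Ly6C+Ly6G− and Ly6C+Ly6G+ cells. Where possible, corroborate the division in separate CX3CR1 reporter animals. For each day, report both the size of each subset and its iNOS-positive fraction.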